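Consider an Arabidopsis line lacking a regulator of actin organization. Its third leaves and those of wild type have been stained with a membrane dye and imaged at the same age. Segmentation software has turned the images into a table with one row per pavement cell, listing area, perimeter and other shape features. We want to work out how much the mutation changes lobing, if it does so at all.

Most people would first subtract one genotype's mean from the other's. To see what that estimates, follow a cell into the table.

Let f(s) be the frequency of shape s in the leaf, and p(s) its chance of successful segmentation. The table's distribution is proportional to f(s) × p(s). If p is constant, the table is representative. If p falls for large, lobed cells, that tail shrinks, and a mutant enriched in those cells can appear nearly normal. A less-lobed mutant moves toward easily detected shapes and still stands out. More cells merely estimate the distorted distribution more precisely, and because p varies with shape, no constant correction undoes it.

The procedure follows from this.

1. To inspect p, overlay outlines on images and count missed or split cells in each genotype, noting their shapes.
2. To escape p, which is the decisive move, select cells without the software. Working blind in ImageJ, outline every complete, in-focus cell touching a diagonal across each field. Take roughly 60 to 100 cells across 7 to 20 plants per genotype in each of two or three replicates.
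3. Lobes add perimeter and indentations, so measure circularity = 4π × area / perimeter² and solidity = area / convex hull area, along with area itself.
4. Compare the methods' large-area and low-circularity tails within genotypes. The diagonal has its own preference for large cells, so isolate p by contrasting detected and missed cells within that sample. Discrepancies on shared cells reflect outlining instead.
5. Estimate the genotype effect both ways, with plants as replicates. Prefer the semi-manual estimate if p depends on shape or the answers conflict.
6. Accept unchanged lobing only when the independent confidence interval excludes a meaningful effect. Automated lobe features and principal components describe detected cells alone.

The algebra is general, but evidence about p is thin, so assess it for your own stain and software.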